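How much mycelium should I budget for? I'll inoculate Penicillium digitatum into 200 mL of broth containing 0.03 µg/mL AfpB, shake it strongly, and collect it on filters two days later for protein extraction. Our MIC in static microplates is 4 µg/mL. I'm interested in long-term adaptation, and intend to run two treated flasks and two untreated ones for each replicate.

Any forecast from that MIC has to cross from one way of growing cells to another. Dose-response curves aren't fixed properties of a compound, and a concentration that does little in one environment can be severe in a different one.

Your dose is about MIC/130, which sounds negligible if you picture the wells. In shaken flasks, however, this fungus is far more susceptible to AfpB. That is known from experience and has no established explanation. Budgeting for a nearly normal harvest would overestimate it about twentyfold.

Expect roughly 5% of the untreated biomass, and possibly none at twice your dose. Richer broth or more conidia can't be relied on to help. The evidence is thin, so measure the yield in your own flasks, with your final medium, inoculum, shaking and timing. Run doubling dilutions from MIC/16 to MIC/1,000 and an untreated culture, going lower if necessary. Look for reproducible inhibition with a better harvest, since protein changes in severely stunted cultures may partly reflect delayed development. Then divide the mass you need by the measured yield per flask, and round up.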